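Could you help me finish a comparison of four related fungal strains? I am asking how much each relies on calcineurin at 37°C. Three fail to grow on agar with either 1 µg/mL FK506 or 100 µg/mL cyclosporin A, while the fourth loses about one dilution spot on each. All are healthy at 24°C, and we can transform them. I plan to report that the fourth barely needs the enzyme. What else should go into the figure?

A drug plate reflects both how much a strain needs the target and how fully the drug inhibits it inside that strain. FK506 needs FKBP12 and cyclosporin A needs cyclophilin A, yet both can fall short together, even at doses that stop relatives. Treat your one spot as a probable lower bound, and expect deletion to do more harm.

1. Make two independent catalytic subunit deletions in all four backgrounds. This matters most. Complement at the native locus if possible, because ectopic copies may rescue only some phenotypes.
2. Spot fivefold dilutions of parents and mutants on vehicle and on both drugs at your current doses. Incubate at 24°C and 37°C for 48 hours.
3. Score each untreated mutant against its untreated parent. Losing n spots means roughly a 5^n-fold reduction. Allow for any loss at 24°C.
4. Set the untreated mutant beside the treated parent. A sicker mutant suggests incomplete inhibition. If a drug harms the mutant further, suspect additional targets, especially with FK506. Where such toxicity dominates, the lower bound no longer holds.
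5. Compare the mutants across backgrounds, since real differences in dependence can accompany incomplete inhibition.
6. Shift the 37°C plates to 24°C for another 48 hours. Regrowth indicates arrest, and its absence suggests death.
7. Run triplicate shaken liquid growth curves at both temperatures for up to 96 hours. Do this even if the fourth strain's mutants look fairly healthy on agar, because in liquid they may be as impaired as the rest.

Build the figure around the deletions in both media. Evidence for the gap between drug and deletion is limited and qualitative, so no correction factor can replace these measurements. Poor uptake, efflux and scarce partner protein are only possible explanations until you test them, and any other tolerant isolate will need its own mutants.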